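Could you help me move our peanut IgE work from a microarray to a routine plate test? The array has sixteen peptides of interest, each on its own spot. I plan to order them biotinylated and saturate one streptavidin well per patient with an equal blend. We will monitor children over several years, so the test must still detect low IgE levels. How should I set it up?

Most people would blend all sixteen, but a blend typically gives less signal than a child's best peptide alone, conceivably because two-armed antibody binding becomes rarer. Low positives can vanish. Start with only your most reactive peptides, equimolar at 25 pmol total per well. Pooling has not behaved alike in all labs, so compare blend and separate wells using identical IgE detection on about 15 positives, including weak and single-peptide reactors, plus negatives. Set each format's own cutoff at matched specificity. If the low positives survive, confirm on new sera and switch; otherwise, monitor with separate wells.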